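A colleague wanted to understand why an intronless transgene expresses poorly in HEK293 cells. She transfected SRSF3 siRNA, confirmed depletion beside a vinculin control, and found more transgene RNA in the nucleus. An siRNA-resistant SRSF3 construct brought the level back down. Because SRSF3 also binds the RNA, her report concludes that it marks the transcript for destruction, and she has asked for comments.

The rescue argues against an off-target effect, but the conclusion needs a wider western. SRSF3 depletion in HeLa cells brings down the nuclear exosome adaptor NEXT as well. A shortage of NEXT could account for much or all of an increase like hers, and restoring SRSF3 could reverse it simply by restoring the adaptor. Binding is compatible with either explanation.

She should probe control, depleted and rescued samples for the NEXT proteins RBM7, ZCCHC8 and MTR4, together with RRP40, SRSF3 and vinculin. Diluted control lanes will let her estimate any loss. This also tests whether the HeLa behavior, whose size and mechanism remain unsettled, extends to her line.

She should then assay a promoter upstream transcript in the same nuclear RNA, using RRP40 depletion as a positive control. If it rises with the transgene, she should suspect a general decay defect. Adding back MTR4 alone would not settle matters, since RBM7 and ZCCHC8 may stay low.

For now, the report should say that SRSF3 limits this RNA directly or indirectly, and name NEXT loss as a possible route.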